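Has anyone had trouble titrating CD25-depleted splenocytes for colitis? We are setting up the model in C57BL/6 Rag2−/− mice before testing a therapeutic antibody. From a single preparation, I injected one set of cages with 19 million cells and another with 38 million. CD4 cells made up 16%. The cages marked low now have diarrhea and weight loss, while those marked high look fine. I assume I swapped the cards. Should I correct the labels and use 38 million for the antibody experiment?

Leave the labels alone, because they are probably right. Your doses contained about 3 million and 6 million CD4 cells. In whole splenocytes, the smaller number typically causes colitis, while the larger can regenerate enough regulatory T cells to stop it. This also requires B cells and Foxp3+ cells lacking CD25, and both pass through your depletion. Experience with purified CD4 cells, where high doses still cause illness, is therefore a poor guide.

To check, stain your next inoculum for CD4, CD25, Foxp3 and CD19, then convert the fractions to cells per mouse. Alongside 6 million conventional cells, 10 million B cells and about 1% Foxp3+ cells within the CD4 gate can suffice for protection. Repeat both doses in a few ear-marked mice. Look for higher blood Foxp3 frequencies in the high group on days 14 and 28, and examine colons on day 28, since healthy-looking mice can hide colitis. This check matters because the tipping point is only roughly known and may vary between facilities.

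If the pattern holds, test your antibody at 19 million.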